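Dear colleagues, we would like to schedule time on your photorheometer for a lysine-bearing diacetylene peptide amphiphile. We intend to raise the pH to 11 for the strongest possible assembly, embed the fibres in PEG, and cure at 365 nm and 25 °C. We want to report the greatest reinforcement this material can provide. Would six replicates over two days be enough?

Thank you for the details. Before counting replicates, we would ask about treating the most forceful preparation as the best one. Many processes give most at an intermediate setting, beyond which the treatment starts to spoil what it makes. People who break bacteria with ultrasound to obtain protein-making extract find that excess energy leaves it less active, perhaps through the debris it frees.

Base could be doing for your fibres what surplus sonication does for that extract. If so, six replicates would agree nicely on a figure below your material's capability.

Stripping charge from diacetylene amphiphiles to make them assemble can leave them less able to polymerize, seemingly because the reactive arrangement is quite specific. One with glutamate residues polymerizes best as a liquid at pH 7. Yours has the opposite charge and may peak elsewhere, so please spend a day on the spectrometer first. Irradiate 5 mM samples at pH 7, then 5, 9 and 11, and compare absorbance integrated across 400–700 nm over an hour. Book the replicates at the winning pH, with a nonpolymerizing control, and let the scatter of the first few determine the final number.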